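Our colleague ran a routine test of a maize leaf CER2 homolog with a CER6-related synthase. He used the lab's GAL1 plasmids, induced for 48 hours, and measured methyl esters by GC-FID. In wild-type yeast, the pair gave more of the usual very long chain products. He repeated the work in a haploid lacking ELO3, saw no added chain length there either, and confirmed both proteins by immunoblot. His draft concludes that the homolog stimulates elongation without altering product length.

The conclusion goes beyond the data, chiefly because both experiments used the same induction regime. For maize pairs, GAL1 with two days on galactose can yield extra material that stops at 28:0, although the same proteins are capable of making 30:0. His observations fit a hidden extension as well as they fit simple stimulation.

The deletion strain does not settle the matter. Elongase-deficient haploids can fail to show extension even under otherwise favorable conditions, and it is unclear whether ploidy or the missing genes explain this. The blot shows only that the proteins were present.

We recommend the following revision.

1. Transfer each coding region to a high-copy plasmid with the constitutive GPD promoter.
2. Introduce them into a wild-type diploid, and prepare matching strains with empty vectors, only the synthase and only the homolog.
3. Culture all four in triplicate in selective glucose medium for 72 hours at 30°C. The new promoter, the glucose and the extra day form the essential correction and should be adopted as a unit, since their individual roles are unresolved.
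4. Use standards to show that the GC program elutes and detects small quantities of 30:0 and longer esters.
5. Tabulate yield and maximum length separately, accepting extension if the pair alone produces a longer chain.
6. Verify the outcome in another diploid background.

Should he want to explain a difference between regimes, he can grow the GPD strains on each sugar beside the GAL1 strains on galactose, sampling all at 48 and 72 hours.

For now, the draft should name the promoter, medium, harvest time and hosts, and acknowledge that longer products might emerge under other conditions. GPD is a supported starting point for maize proteins, though it may not suit every pair. Any claim about the leaf itself will need mutants or complementation, and even clear extension in yeast would not prove that the two proteins bind.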